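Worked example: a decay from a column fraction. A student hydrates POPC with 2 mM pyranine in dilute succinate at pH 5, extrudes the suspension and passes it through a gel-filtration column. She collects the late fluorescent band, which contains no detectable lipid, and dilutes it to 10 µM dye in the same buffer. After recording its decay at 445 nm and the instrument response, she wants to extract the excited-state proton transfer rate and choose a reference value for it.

The right reference depends on where the dye is. When pyranine is trapped in phosphatidylcholine vesicles and external dye has been removed, limited evidence puts its rate near half the bulk value, probably through interaction with the inner leaflet. This student's fraction, however, contains no lipid. The vesicles left the column earlier, and her dye has no membrane to interact with. The ordinary aqueous value of about 9 ns⁻¹ is appropriate.

She should therefore analyze it as any dilute solution. She convolves a decay model with the instrument response, starts the fast time constant near 110 ps, and lets it float while fitting the early part of the trace.

The long tail arises from protons recombining with the excited dye and is handled separately. Multiplying the intensity by exp(t/τ), with τ ≈ 5.5 ns, corrects for the excited-state lifetime. On logarithmic axes, the corrected tail should approach a slope of −3/2 for diffusion in three dimensions, although proton scavenging by succinate can steepen it.

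A fitted rate near 9 ns⁻¹ can be reported as it stands.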